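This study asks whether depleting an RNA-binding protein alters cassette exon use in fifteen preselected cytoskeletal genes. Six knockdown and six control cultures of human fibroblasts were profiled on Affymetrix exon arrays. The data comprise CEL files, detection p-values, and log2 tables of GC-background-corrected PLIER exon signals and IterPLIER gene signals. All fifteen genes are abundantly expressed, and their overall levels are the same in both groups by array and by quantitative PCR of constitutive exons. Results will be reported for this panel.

**Rationale.** We will use the splicing index, SI = ΔE − ΔG, where the terms are the knockdown-minus-control differences in log2 exon and gene signal. Combining PLIER with IterPLIER biases this index when genes change expression, because IterPLIER tends to report the larger change. Up-regulated genes then appear to skip exons and down-regulated genes appear to include them, which calls for RMA at both levels. The genes in this panel do not change expression, so there is no change to exaggerate. We will analyze the existing tables and interpret the index in the ordinary way.

**Procedure.**

1. We will review array quality metrics and sample clustering before testing any exon.
2. An exon will count as present in a group if its detection p-value is below 0.05 in at least three of the six cultures.
3. We will retain uniquely hybridizing exons present in either group, within genes that have at least half their exons present in each group.
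4. As routine quality control for PLIER, we will compare signals with and without GC background subtraction. Subtraction should lower a signal, and any estimate that it raises substantially will be set aside.
5. For every retained cassette exon, we will subtract the gene signal from the exon signal in each culture.
6. We will compare these values between groups with a two-sided t-test, controlling the false discovery rate at 5% across the exons tested.
7. A significant negative SI will be read as increased skipping after knockdown, and a significant positive SI as increased inclusion.

**Confirmation and reporting.** We will tabulate ΔE, ΔG, SI and the adjusted p-value for each exon. Array splicing calls are provisional under any summarization, so each hit will be tested by RT-PCR with primers in the flanking exons.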